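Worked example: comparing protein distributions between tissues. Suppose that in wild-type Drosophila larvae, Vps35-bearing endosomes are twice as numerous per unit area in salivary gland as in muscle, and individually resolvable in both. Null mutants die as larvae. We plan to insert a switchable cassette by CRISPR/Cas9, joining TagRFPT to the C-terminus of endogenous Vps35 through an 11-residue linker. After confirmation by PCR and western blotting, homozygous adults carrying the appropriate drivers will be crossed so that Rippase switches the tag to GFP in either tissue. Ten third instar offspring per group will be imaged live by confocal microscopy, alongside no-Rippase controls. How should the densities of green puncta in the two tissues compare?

Green puncta should be roughly twice as dense in salivary gland as in muscle, and the no-Rippase controls should show red puncta with essentially no green ones.

The tag is attached to the endogenous gene, so Vps35 remains under its own regulatory sequences. The drivers determine only where Rippase changes the colour. Once the cassette has switched, a stronger driver does not make more Vps35, and the green protein should mark the endosomes that the tissue normally contains. Because these are individually resolvable in both tissues, counts per unit area, taken with the same optical section thickness, should recover the underlying ratio.

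The main thing to consider is whether a fluorescent protein on the C-terminus disables Vps35. A serious loss of retromer function could alter the size and number of endosomes, and might do so differently in gland and muscle. Here, however, null mutants die as larvae, whereas the parents of our cross are fertile adults in which both copies are tagged. The fusion therefore supplies the essential function. Survival cannot exclude every subtle effect, but we have no reason to expect one large and tissue-specific enough to erase a twofold difference. GFP replaces a protein of similar size and shape at the same position, so it should be similarly tolerated.

Some red protein made before the switch may persist, and not every gene copy need switch in these polyploid or multinucleate cells. Each endosome recruits many Vps35 molecules from a shared cytoplasmic pool, however, so a mixture of colours mainly changes how bright a green punctum is, with little effect on the number counted.

Taking each larva as one replicate, we should see some scatter among the ten animals in each group, with a gland-to-muscle ratio of mean densities near 2:1.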